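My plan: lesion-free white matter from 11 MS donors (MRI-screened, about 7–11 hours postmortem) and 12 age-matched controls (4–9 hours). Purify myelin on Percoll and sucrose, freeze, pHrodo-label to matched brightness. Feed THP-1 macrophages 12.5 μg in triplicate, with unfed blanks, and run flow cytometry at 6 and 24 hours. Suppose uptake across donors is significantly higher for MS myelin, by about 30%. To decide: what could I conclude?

Let's start with what these methods assume. Gradient purification was worked out largely on fresh, healthy animal brain, and relies on myelin being abundant, lipid-rich and buoyant. Does our tissue qualify? A demyelinated plaque might not, but lesion-free white matter is still full of compact myelin that should band normally. MRI can miss microscopic lesions, but these should supply little of the recovered material. The pHrodo assay, in turn, needs comparably bright particles that reach acidic compartments. We have matched the brightness, and macrophages readily ingest myelin.

What we lack is freshness, so could the longer postmortem delay make patient myelin more edible? The ranges overlap, and their midpoints differ by only about two and a half hours. Some proteolysis occurs after death, but compact myelin is comparatively stable over this period. For delay to explain the result, uptake would have to rise by roughly 10% with every extra hour, making our nine-hour controls at least half again as readily ingested as our four-hour controls. That is implausibly steep, and plotting uptake against delay within each group should expose anything so large.

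We also lack the uniform size of beads or bacteria, since freezing and resuspension leave myelin in assorted fragments, and size affects ingestion. However, both groups receive the same handling, so this should mainly add scatter among donors. A consistent difference in how MS myelin fragments would itself be a property of that myelin.

We can therefore conclude that myelin purified from normal-appearing MS white matter is taken up more readily by THP-1 macrophages, by about 30% in this assay. The six-hour reading is the cleaner measure of uptake, since the later one includes more processing. Because the cells are the same throughout, the result points to a difference in the myelin outside visible lesions. It does not identify that difference or tell us whether it causes or follows the disease.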